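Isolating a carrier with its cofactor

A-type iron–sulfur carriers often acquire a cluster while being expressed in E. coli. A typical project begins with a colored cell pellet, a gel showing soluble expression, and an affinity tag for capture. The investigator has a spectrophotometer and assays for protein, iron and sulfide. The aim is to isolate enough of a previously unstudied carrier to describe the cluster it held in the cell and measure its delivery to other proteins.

Excluding oxygen throughout seems prudent, but it can cost the preparation. His-tagged mouse ISCA1 may precipitate anaerobically while remaining soluble and almost fully loaded in air. Its paralog ISCA2 does well in a glovebox. The precipitation is unexplained and findings vary among laboratories, so test each protein directly.

Divide one pellet and purify the portions with and without air, keeping the buffers identical. Examine the UV-visible spectra first, adding Mössbauer or resonance Raman spectroscopy if they are ambiguous. This order matters because oxygen can convert a cluster or move it to other cysteines while leaving the protein loaded.

When the spectra disagree, default to anaerobic purification. When they agree, choose the larger cluster yield. For one [2Fe–2S] per dimer:

Yield = moles of soluble monomer × occupancy / 2

Occupancy is the smaller of iron and sulfide per monomer.

When only air gives usable protein, establish the cluster type independently, for instance from Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cells. Transfer assays remain anaerobic in every case, and clusters already known to be oxygen-sensitive should be kept from air.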